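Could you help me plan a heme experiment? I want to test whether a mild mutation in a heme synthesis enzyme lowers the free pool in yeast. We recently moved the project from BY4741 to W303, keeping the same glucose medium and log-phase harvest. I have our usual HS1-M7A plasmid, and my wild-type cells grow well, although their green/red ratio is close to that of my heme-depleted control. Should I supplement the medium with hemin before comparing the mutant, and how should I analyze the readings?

Leave the hemin out and try the high-affinity sensor HS1. Your wild type is probably normal. BY4741 has a damaged HAP1 gene, which is why M7A was comfortably part-filled there. W303 makes working Hap1 and holds less heme free despite having more overall. M7A then has almost nothing to lose, so it could miss your mutant's defect entirely.

Start by checking HAP1 in your wild type and mutant. Next, calibrate both sensors in each strain, using depleted cells as R_empty and permeabilized cells flooded with hemin as R_full. Your eGFP/mKATE2 ratio R gives occupancy through (R − R_empty)/(R_full − R_empty).

Then read the two sensors side by side in untreated wild type. I would expect a few percent for M7A and around 70% for HS1. Those values come from few cultures, and I am inferring HS1's advantage from them, so go with whichever leaves a possible drop most clearly bigger than your replicate scatter.

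Finally, compare mutant and wild-type occupancy with that sensor, and run a separate total heme assay before describing either strain as deficient.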